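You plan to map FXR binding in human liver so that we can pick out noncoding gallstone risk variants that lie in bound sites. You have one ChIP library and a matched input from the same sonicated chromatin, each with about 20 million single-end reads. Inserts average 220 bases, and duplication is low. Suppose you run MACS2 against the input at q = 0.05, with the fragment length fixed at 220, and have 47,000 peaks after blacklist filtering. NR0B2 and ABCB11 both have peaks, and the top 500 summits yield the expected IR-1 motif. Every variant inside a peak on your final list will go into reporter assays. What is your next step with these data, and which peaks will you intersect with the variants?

You have 47,000 peaks from one library, and every variant they capture will cost a reporter assay. Peaks at NR0B2 and ABCB11, together with the IR-1 motif, tell us the immunoprecipitation worked. But the top 500 summits are about one percent of your list, and they cannot vouch for the bottom.

A peak means that more fragments were recovered from a region than the background model predicts. FXR binding can do that, but what else can? PCR amplification is an unlikely culprit, since duplication is low. The matched input and blacklist should handle most copy number and mapping artifacts, and your fragment length matches the inserts.

Open, heavily transcribed chromatin is harder to dismiss. Input partly corrects for its easy shearing, but input never meets the antibody or beads, so it cannot correct for stickiness. Such enrichment is statistically real, and an arbitrarily stricter q value would not identify it. Worse, these regions contain active liver enhancers, whose variants could change reporter output without involving FXR.

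We therefore need something that distinguishes FXR from sticky chromatin. Direct binding should concentrate IR-1 motifs at summits, whereas nonspecific recovery has little reason to. Weak peaks may well pass that test, so discarding them unseen could lose real risk variants.

Your next step is to rank all the peaks by significance, divide them into bins of about 2,000, and compare IR-1 frequency within 50 bases of the summits with that in nearby windows of matched length and GC content. Before looking at variants, set the cutoff where that central excess fades to background, keeping the whole list if it never does. Intersect with every peak above the cutoff, including those without a motif, since FXR can bind degenerate sites or be tethered. I am confident in your strongest peaks and expect some of the tail to go, but I cannot yet say how much.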